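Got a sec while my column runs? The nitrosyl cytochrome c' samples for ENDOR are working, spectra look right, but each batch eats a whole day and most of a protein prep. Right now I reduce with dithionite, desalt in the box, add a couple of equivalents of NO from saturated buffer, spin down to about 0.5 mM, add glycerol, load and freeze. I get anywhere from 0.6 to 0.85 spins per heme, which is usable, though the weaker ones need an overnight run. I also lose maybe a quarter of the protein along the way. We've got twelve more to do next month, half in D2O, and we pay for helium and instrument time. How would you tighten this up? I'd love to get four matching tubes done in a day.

I'd concentrate first and add NO last. Spinning down the nitrosyl is the likeliest source of both variable spin counts and lost protein, since it removes free NO and gives oxygen time to act. A concentrated donor avoids the dilution that makes that step necessary.

- Ahead of time, pool enough protein for all twelve, split it into H2O and D2O buffers, concentrate to about 0.8 mM and freeze aliquots. Match the acidity, taking pD as the meter reading plus 0.4, and use at least 50 mM buffer.
- On the day, deoxygenate enough for four tubes and add your usual glycerol, already degassed. Use glycerol-d3 for the D2O set, since d8 also changes the nonexchangeable matrix protons.
- Reduce with a small, titrated excess of dithionite, about 1.2 to 1.5 electrons per heme, and skip the desalt.
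- Add about three equivalents of NO from a 50 mM PROLI NONOate stock in 10 mM NaOH or NaOD. It releases nominally two NO per molecule within a minute or so. Check the stock by UV that day.
- Adjust to 0.5 mM, cap with minimal headspace, and wait until a short-path spectrum matches your best batch. Load and freeze all the tubes on the same schedule.

That should take about half a day. Try one tube first, because leftover dithionite consumes NO and the dose may need adjusting. If it falls short, restore the desalt using an anaerobic spin column, which barely dilutes. If you'd rather avoid a donor, NO gas over the concentrated protein also works.

Screen every tube by CW EPR at 77 K before booking helium, and remake any below about 0.75 spins per heme. A 0.6 sample needs twice the averaging of a 0.85 sample, so that is where you'll save the most money.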